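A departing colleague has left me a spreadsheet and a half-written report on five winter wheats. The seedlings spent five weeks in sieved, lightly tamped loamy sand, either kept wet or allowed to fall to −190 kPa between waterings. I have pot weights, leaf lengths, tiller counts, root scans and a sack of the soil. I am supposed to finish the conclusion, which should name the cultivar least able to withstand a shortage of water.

Soil gets stronger as it dries, so these dry-pot measurements probably reflect two stresses at once. Lightly tamped loamy sand can climb from roughly 0.3 to 1 MPa across this range, while 0.75 MPa by itself costs wheat a tenth or more of its leaf length, give or take, and many tillers. The spreadsheet could largely be ranking responses to mechanical resistance.

I can reconstruct that resistance. I will repack the spare soil to the original density, measure it at several water contents with a 2 mm, 30° cone penetrometer, and translate the pot weights into daily values. Provided nitrate was uniform, fatter roots in the dry-pot scans would be another sign of impedance.

Attributing the ranking would take a further run in wet sand, loaded to about 0.75 MPa against 0.2 MPa controls, to see whether the same wheats lose the largest share of leaf length. Even that is indirect and says nothing of yield.

Without it, my conclusion will name the cultivar most affected by moderate soil drying, offer hardening as a plausible cause, and say that sensitivity to water shortage was not established.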